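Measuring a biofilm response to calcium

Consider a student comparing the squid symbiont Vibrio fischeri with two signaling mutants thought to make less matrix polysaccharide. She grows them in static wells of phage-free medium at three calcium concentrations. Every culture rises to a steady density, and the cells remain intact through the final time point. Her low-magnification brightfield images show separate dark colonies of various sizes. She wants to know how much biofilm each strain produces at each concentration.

Use one fixed threshold for all the wells, and count the colonies it finds, however large they are. Begin by inverting the images, evening out local contrast, and smoothing with a Gaussian blur. Place the threshold just above the background of uninoculated wells, clean the mask with a median filter, and add up the inverted intensity within it. View the outlines on the original images to confirm that both faint and broad colonies are captured, and then plot the totals against calcium concentration.

A similar experiment would need more care if much of the population burst, as happens under lytic phage. Strains with little matrix can then collect into large clumps, possibly through the action of released polymers, and counting those clumps conceals their defect. The remedy there is to grow a matrix-null strain with phage and exclude the kind of object it produces.

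The student's cells stay intact, so this source of false signal does not arise. Her largest colonies may well be the strongest responses to calcium, and rejecting them by area would understate the very effect she set out to measure.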